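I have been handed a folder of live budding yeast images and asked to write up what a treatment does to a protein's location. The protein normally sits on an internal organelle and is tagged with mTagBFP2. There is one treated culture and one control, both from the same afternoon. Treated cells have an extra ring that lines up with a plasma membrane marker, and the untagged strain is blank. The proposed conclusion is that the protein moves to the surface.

The mTagBFP2 tag stops me. Many of its fusions show false surface rings in some experiments and none in others. My controls only exclude autofluorescence and locate the signal. Nobody knows how often this happens, so I must test our construct.

I need an otherwise identical GFP fusion, imaged alongside the blue one, treated and untreated, on at least three days. I will calculate each day's fraction of ringed cells. If GFP rings also track treatment reproducibly, I can claim movement. If only blue rings appear, I will report a probable tag artifact.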